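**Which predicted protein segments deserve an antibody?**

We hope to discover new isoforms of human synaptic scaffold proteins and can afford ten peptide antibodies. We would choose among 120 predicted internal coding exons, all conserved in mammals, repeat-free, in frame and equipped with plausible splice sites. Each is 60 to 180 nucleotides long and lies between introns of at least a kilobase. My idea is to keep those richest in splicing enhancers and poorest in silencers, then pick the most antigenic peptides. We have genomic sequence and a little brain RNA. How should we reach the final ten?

**Best answer**

A shortlist drawn from exon sequence alone would misclassify more candidates than necessary, risking antibodies against peptides that are never made. Real human internal coding exons have flanks that average fewer enhancers and more silencers than those of unused lookalikes, so use that information before considering antigenicity.

1. On the sense strand, trim 3 nucleotides off each candidate's ends.
2. Pool 100 intronic nucleotides from each side, leaving out the 20 before the exon and the 6 after.
3. Measure the fraction of positions covered by motifs in the exon (De) and flanks (Di), separately for the combined hexamer lists ESEcomb (enhancers) and ESScomb (silencers).
4. Compute (De − Di) / max(De, Di), or zero when both are zero.

Favor silencer scores below −0.216 or enhancer scores above +0.136. Each classifies about 70% correctly in an even mix of mostly ancient human exons with fixed splice sites and repeat-free lookalikes. Silencers gain most, roughly ten points.

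Many passes will still be false if real exons are scarce. Spend your RNA on RT-PCR of the leaders, then choose antigenic peptides from the confirmed exons.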